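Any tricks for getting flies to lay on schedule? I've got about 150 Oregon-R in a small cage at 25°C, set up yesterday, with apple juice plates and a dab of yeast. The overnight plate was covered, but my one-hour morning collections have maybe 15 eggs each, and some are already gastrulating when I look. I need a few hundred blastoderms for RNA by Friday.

Your cage probably just needs another day or two to settle. The gastrulating embryos come from eggs the females held back, so each morning run two one-hour pre-lays on fresh yeasted plates and discard them.

Add flies if you can, aiming for a few hundred females three to seven days old, with males. Feed plenty of yeast paste, warm plates to 25°C, swap them gently, and keep the cage dark and undisturbed during collections. Laying often peaks around lights-off, so try late afternoon too.

For cellularizing blastoderms, collect for an hour and age for two at 25°C. Dechorionate, remove older embryos under the scope, then homogenize in TRIzol and store at -80°C. Pooling six collections of 50 will get you there by Friday.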